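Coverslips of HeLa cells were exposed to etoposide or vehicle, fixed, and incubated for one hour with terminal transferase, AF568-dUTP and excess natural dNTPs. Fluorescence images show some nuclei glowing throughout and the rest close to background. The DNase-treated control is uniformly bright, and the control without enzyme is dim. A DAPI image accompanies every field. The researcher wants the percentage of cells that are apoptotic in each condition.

Most people would simply count the bright nuclei and divide by all nuclei, and here that is correct.

Suppose a nucleus contains M accessible DNA ends, each acquiring dye with probability q. The expected number of visible ends is Mq. Natural dNTPs probably outcompete bulky dye-dUTP, so q may be well below 1 after an hour.

If individual breaks were being counted, the expected M(1 − q) dark ends would be lost signals. That task calls for 50 µM dye-dUTP against 10 µM dNTPs and about 12 hours at 37 °C.

This researcher, however, is classifying whole nuclei as apoptotic. Fragmentation makes M enormous, so Mq remains large with partial labelling, and the chance of a wholly unlabelled nucleus, (1 − q)^M, is negligible. The clear separation between bright and dim nuclei fits this reasoning.

Keep the existing staining. Outline nuclei using DAPI, set one intensity threshold from the controls, and calculate

apoptotic percentage = 100 × positive nuclei / total nuclei.

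Then compare etoposide with vehicle across independent cultures.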